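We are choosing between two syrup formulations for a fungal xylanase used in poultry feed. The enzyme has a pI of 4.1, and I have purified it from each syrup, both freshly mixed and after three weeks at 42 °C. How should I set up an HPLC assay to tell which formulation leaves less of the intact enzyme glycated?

Run a boronate column with 100 mM ammonium acetate, pH 8.6, and omit magnesium. That can capture most glycated enzyme, while the textbook 250 mM or added magnesium can bind unmodified xylanase and make both syrups look worse. Use your fresh samples to find the lowest salt giving little binding and dependable repeats. Allow about 400 mM sorbitol for complete elution, then compare bound-to-total peak areas, showing fresh and aged values together. Experience with these settings is limited, so confirm by mass spectrometry that little glycated enzyme passes through.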